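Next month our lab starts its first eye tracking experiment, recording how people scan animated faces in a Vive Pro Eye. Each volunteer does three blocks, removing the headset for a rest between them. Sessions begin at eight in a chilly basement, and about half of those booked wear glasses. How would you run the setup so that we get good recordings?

Concentrate on how the headset goes on, because you will do that three times per visit. Its lower edge has rubber flaps for keeping light out. Glasses tend to sweep them onto the lenses, hiding the infrared illuminators, and volunteers won't necessarily notice anything.

1. Power up before anyone arrives, as a cold headset fogs. Judge readiness by whether the eyewear and headset optics stay clear on the face.
2. Turn the flaps down while guiding the headset over the frames, and verify their position. Repeat after both rests.
3. Calibrate in glasses. If it fails, take the headset off, correct any flap or fog problem, and start again. Try personal contact lenses next, before dismissing anyone.
4. Measure each eye's error on head-fixed targets covering where the faces appear, in direction and depth. Refit if you cannot separate looks at the eyes from looks at the mouth.

Wearers generally calibrate this way, but their data stay less accurate and more scattered. How many failures this prevents is unknown, so record your own retries.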